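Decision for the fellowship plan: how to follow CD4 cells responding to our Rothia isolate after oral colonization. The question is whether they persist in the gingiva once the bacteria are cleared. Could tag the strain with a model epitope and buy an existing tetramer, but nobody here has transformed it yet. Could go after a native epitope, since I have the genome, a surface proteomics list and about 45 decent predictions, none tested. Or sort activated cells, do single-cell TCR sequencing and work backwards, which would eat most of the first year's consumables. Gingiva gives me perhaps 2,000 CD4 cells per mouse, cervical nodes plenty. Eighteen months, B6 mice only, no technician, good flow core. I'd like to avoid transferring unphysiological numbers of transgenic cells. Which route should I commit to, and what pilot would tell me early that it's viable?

I'd commit to the native epitope and an I-Ab tetramer. Your 45 predictions are cheap to test, and you could follow endogenous cells without transforming Rothia.

Give the pilot ten weeks:

- Immunize with five pools of nine peptides (100 µg each, subcutaneously, with 25 µg LPS in incomplete Freund's), since priming with whole bacteria can leave specific cells too rare to detect. At day 12, run IL-17 and IFN-gamma ELISpots with 500,000 draining node and spleen CD4s plus 300,000 irradiated naive splenocytes. Recall with subpools of three (25 µg/ml per peptide) and separately with killed Rothia to test natural processing. Both responses should exceed those of adjuvant-only mice. Resolve promising subpools in new mice.
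- Test passing peptides on cervical nodes two weeks after oral colonization, including sham mice and killed bacteria as controls.
- Alongside, check that colonization increases gingival CD4s, and confirm clearance by strain-specific qPCR.

Go ahead with two peptides that pass both recalls, favoring any that give three times background in colonized mice and nothing in shams. Request tetramers immediately, since the NIH Tetramer Core can take months. Tetramer enrichment from colonized versus sham nodes then settles whether colonization primes those cells.

Gingival yield is your tightest limit. At 1% specific cells, you'd get 20 per mouse, and probably fewer after clearance, so budget for pools of about five mice per replicate. Stain with tetramer in two colors, exclude blood cells with intravenous anti-CD45, and confirm detection at the peak before starting the time course.

If no peptide passes by month three, fund one small single-cell TCR run and screen the expanded receptors against your surface proteins. Tagging becomes attractive only if a collaborator can already transform your isolate.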